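Two calcium ions can sit at the same depth in a simulated membrane, one touching a lipid and the other wrapped in water. A depth profile counts them alike, so modellers who want to measure binding must count direct contacts.

Likewise, vesicles collected from infected cultures arrive mixed with virus particles, whose RNA passes for vesicle cargo unless it is removed first. In both cases, a measurement too coarse to distinguish neighbours treats them as members.

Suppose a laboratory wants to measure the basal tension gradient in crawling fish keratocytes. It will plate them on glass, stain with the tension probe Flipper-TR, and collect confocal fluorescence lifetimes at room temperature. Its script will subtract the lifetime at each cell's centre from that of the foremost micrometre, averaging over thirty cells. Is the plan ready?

The neighbour here, like the hydrated ion or the virus, is the upper membrane, which shares the optical section at the outline. In other cells on glass, free membrane reads about 0.25 ns above adhered membrane. That probably explains their high-lifetime rim, 1–2 µm wide, even at retracting edges. Keratocytes may therefore yield an inflated gradient too.

The script should change first. An upper membrane cannot be digested away, so plot lifetime against distance from both front and rear. A rim at the rear would confirm the concern. Exclude its width at both ends, starting with 2–3 µm, and fit any linear decline out to about 10 µm. Moving the cutoff 1 µm inward should barely alter the slope. Report it as approximate, because a thin lamellipodium may mix both membranes further in.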